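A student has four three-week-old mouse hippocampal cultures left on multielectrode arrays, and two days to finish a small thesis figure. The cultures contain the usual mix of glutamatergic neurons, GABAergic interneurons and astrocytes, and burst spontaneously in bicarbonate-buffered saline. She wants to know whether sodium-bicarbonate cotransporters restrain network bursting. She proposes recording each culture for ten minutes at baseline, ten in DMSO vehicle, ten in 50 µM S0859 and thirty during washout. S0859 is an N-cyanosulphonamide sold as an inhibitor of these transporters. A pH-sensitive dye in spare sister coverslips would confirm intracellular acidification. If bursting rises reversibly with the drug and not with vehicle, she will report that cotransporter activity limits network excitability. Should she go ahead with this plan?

The proposed claim requires that any rise in bursting comes from cotransporter inhibition, so the question is what else could give a reversible rise.

Solvent effects are covered by the vehicle period. Drift and cumulative damage would be unlikely to reverse on washout. Four cultures are few, but each serves as its own control, which is adequate for a large, consistent effect in a small figure.

Drug selectivity is harder to dismiss. From background knowledge, S0859 also inhibits monocarboxylate transporters, and 50 µM is a substantial concentration for a lipophilic compound. The dye cannot settle this, because blocking lactate and proton export could also acidify cells. Even acidification through the intended target would not show that the same target changed bursting.

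The expected direction adds to the doubt. Intracellular acidification usually dampens neuronal activity, so increased bursting would need a further explanation. Altered astrocytic buffering could supply one, but so could a direct action on synapses. These cultures contain interneurons, and even partial block of GABA-A receptors could increase bursting reversibly. That action is a possibility here and is not established, but it would pass every planned control.

Adding a GABA antagonist would test only that one route and might push bursting to a ceiling. A broader test is to remove the transporters' substrate. In bicarbonate-free, HEPES-buffered saline at matched pH, cotransport should be greatly reduced, so an effect through it should shrink, whereas most unrelated actions should persist. The switch itself alters activity and metabolism supplies a little bicarbonate, so the test needs a new stable baseline and is not conclusive alone.

She should therefore go ahead only with that comparison added, running the full sequence in both buffers on each culture, one buffer per day, with the order reversed in two cultures. A rise confined to bicarbonate would support a role for the cotransporters. A similar rise in HEPES would point to an off-target action, and she should then report only that S0859 increases bursting. The original plan almost certainly cannot distinguish these outcomes.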